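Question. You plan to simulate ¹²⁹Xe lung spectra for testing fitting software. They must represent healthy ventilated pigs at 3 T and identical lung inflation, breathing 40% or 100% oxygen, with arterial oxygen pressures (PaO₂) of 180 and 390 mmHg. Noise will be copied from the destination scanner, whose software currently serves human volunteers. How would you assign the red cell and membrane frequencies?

Model answer. Unrealistic noise is the usual objection to simulations, but this noise comes from the scanner itself. More important is the move from one population to another, because familiar rules preserve the limits of the cases that produced them. DNA strand displacement stops accelerating at an overhang of about six bases, yet with the synthetic analogue PNA it keeps gaining, probably in part because stronger pairs must break.

Human experience would likewise suggest a plateau, with both red cell peaks near 218 ppm because both conditions saturate arterial blood. Software could pass that test and still miss real pig peaks.

It has to be known, rather than deduced, that the pig shift falls with oxygenation, opposite to the human one, and appears to continue beyond saturation. Use shift ≈ 208.8 − 0.01 × (PaO₂ − 180), giving roughly 209 and 207 ppm. Keep the membrane at 197 ppm, so that the separation narrows from about 12 to 10. These are thinly supported planning values, so refine them against pig spectra paired with measured PaO₂.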